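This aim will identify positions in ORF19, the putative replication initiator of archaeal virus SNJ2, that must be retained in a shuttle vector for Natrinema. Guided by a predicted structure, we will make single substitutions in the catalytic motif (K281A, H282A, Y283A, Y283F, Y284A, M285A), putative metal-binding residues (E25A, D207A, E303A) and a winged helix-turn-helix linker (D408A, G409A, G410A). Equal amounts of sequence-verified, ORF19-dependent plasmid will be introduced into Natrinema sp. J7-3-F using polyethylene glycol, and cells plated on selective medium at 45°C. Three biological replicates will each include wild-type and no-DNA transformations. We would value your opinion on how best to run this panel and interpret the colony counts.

A rolling-circle initiator nicks its origin using a catalytic tyrosine and a bound metal ion. Because these plasmids depend on ORF19, colony formation reports whether each variant supports enough replication to sustain growth under selection.

A substitution could abolish colonies by destabilising the protein instead of removing a catalytic group. That would matter for assigning mechanism, but either outcome makes the substitution unusable in a vector at 45°C. Protein measurements are therefore unnecessary for this aim.

The panel is suitable as designed. Prepare all plasmids alike, use one batch of cells per replicate, plate several dilutions and count at a fixed time, checking again later for slow growers. Express colonies per microgram relative to the matched wild type, and report zeros as below the detection limit.

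Counts consistently at the no-DNA background identify residues to retain, as do large reductions or tiny colonies. Near-wild-type counts indicate that the tested substitution is tolerated. If both Y283A and Y283F fail, keep tyrosine there, since even its closest replacement is inadequate.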